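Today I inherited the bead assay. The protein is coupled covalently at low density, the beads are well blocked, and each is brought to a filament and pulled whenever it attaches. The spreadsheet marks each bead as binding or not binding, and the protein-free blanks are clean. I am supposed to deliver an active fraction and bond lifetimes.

I need event counts for each bead. A solitary event could be adsorbed protein tearing off the blocker, which would pad my active fraction and might shorten the lifetimes. Blanks without protein cannot show that. I don't know how common it is, so I'll prepare beads without coupling ligand, give them the full fusion protein, and treat them identically.

I'll allow enough contact time for rebinding and require two or more loaded events, tightening the washes or cutoff if those mocks pass. One-time binders get their own column and stay in my total, but their lifetimes stay out.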